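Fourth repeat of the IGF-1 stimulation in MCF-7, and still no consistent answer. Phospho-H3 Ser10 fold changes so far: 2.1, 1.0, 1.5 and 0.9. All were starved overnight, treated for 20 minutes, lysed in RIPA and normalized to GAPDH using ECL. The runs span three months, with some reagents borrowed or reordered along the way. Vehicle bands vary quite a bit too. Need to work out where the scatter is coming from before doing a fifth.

My best bet is the RIPA lysis. It extracts chromatin incompletely, so if I cleared the lysates, I discarded a variable share of the H3, which GAPDH cannot correct for. In order of likelihood, these are the things to check.

1. Histone recovery may have varied. I'll rerun leftovers from all four experiments on one gel and probe for phospho-H3 and total H3, including any saved pellets. If total H3 swings against GAPDH, recovery is a problem. The fix is direct lysis in hot 2% SDS with fresh phosphatase inhibitors, followed by sonication and normalization to total H3.

2. Mitotic cells may be setting the baseline. MCF-7 cells arrest incompletely overnight, and a few mitoses can outweigh the response. Vehicle lanes that still differ after correction for total H3 would point here. I'll fix the seeding density and passage range, wash twice and starve for 24 to 48 hours without serum or phenol red.

3. The IGF-1 or another reagent may have changed. Phospho-AKT in the same leftovers will show whether stimulation worked in the two flat runs. I'll match lots to dates, including the antibody and phosphatase inhibitors, then stick to one lot of each and single-use IGF-1 aliquots with carrier BSA. An antibody swap matters because many Ser10 antibodies cannot bind when the neighboring Lys9 is dimethylated (H3K9me2S10ph). If the vials differed, I'll compare them on S10ph and K9me2S10ph peptide dots.

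4. Blotting may be adding noise. If the old samples agree once they share a gel, transfer or detection was responsible. I'll use 0.2 µm membrane and a dilution series to find the linear range, ideally with fluorescent detection.

If there are no leftovers, I can compare RIPA supernatant, pellet and direct SDS lysate from parallel wells.

For the fifth run, I'll use triplicate wells with 50 ng/mL IGF-1 for 10, 20 and 40 minutes, plus anisomycin as a positive control. My four results average only about 1.4-fold and are compatible with no effect. If AKT responds and anisomycin works but IGF-1 leaves H3 flat, I'll check the same lysates with a peptide-validated H3K9me2S10ph antibody. That form can carry the EGF response in fibroblasts, though evidence is mixed and IGF-1 in MCF-7 may differ. Then I'll score interphase nuclei by immunofluorescence. If both marks stay flat, I'll accept that there is little response and stop repeating it.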